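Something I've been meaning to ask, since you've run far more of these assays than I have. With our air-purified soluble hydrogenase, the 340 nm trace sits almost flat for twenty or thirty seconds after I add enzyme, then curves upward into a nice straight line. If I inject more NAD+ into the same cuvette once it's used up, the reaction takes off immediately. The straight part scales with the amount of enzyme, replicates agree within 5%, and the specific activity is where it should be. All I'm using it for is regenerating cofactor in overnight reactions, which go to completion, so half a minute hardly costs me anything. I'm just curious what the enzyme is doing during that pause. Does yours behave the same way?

That pause is normal for an air-purified soluble hydrogenase, and nothing in your results suggests a problem. The enzyme is waking up. Exposure to air leaves much of it in an oxidised, inactive state, and the nickel-iron site has to be reduced, losing a bound oxygen species, before it can split hydrogen.

Hydrogen alone does this slowly, but NADH does it quickly by feeding electrons in through the flavin and iron-sulfur clusters. The few molecules that are active at the start make a little NADH, which activates others, so the trace curves upward until they are all working. Any residual oxygen lengthens the wait by consuming some of those electrons. By your second NAD+ addition, the enzyme is already active and surrounded by NADH, so it starts immediately.

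I don't have a prep of my own to compare, but this lag is well documented for the Cupriavidus necator enzyme. If you'd like to see the explanation in action, put about 5 to 25 µM NADH in the hydrogen-saturated cuvette before adding enzyme, and the pause should shrink or vanish. Otherwise, keep taking rates from the straight part and run your overnight reactions just as they are.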